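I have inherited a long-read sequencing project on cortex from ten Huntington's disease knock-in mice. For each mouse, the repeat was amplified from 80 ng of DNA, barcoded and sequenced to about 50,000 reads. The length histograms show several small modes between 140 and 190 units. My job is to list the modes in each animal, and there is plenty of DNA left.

Those reads count PCR products. If only a few long templates got started, a mode could shift or disappear next time, despite the thousands of genomes added. Deeper sequencing would just describe the same tube better.

I will set up four separate amplifications for every mouse, barcode them individually, normalize the histograms and match their modes. Each entry gets its mean position and height, their standard deviations, and a detection count out of four. Inconsistent modes get flagged. I have no direct evidence of the scatter on this platform, and the replicates will supply it.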